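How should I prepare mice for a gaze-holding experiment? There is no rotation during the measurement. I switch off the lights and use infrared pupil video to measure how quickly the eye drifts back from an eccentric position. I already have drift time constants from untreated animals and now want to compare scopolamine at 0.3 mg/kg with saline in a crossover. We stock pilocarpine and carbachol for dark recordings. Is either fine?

I would not rely on either alone. Both constrict the pupil by stimulating muscarinic receptors, and your injection blocks those receptors. Expect dilation to begin within minutes and persist for an hour and a half or more, making slow drift hard to measure.

Pupil width also depends on the adrenergic dilator, which you can still influence. Get Combigan, which contains 0.2% brimonidine and 0.5% timolol, and use it alongside pilocarpine. The brimonidine cuts noradrenaline release. Both halves of the crossover and any baseline need this same treatment, so your old time constants cannot serve as controls.

For a first attempt, place 1–2 μL of Combigan on the eye when you inject. Wait five minutes, give a similar volume of 1–2% pilocarpine, and allow roughly 15 more before recording. Wick off the surplus after each application.

That schedule is unvalidated, and the benefit is known only from experience, so confirm tracking in darkness and reduce the dose as far as you can. Calibrate for pupil size. Since brimonidine can cause drowsiness, also check saline-day drift against pilocarpine alone.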